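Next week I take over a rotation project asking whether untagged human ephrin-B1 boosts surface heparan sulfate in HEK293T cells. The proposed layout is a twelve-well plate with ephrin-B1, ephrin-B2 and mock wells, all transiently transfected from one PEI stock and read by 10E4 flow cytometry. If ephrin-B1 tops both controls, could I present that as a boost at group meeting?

I couldn't, because PEI itself pulls heparan sulfate staining down in these cells. Sharing one stock only gives every well the same handicap, and a protein that eases it wins without rising above normal.

I'll replace PEI with Lipofectamine, give three wells to untreated cells, and check expression on a second plate. Only an increase there would count as a boost. Bench experience says ephrin-B1 will sit level with mock, and if it does, I'll tell the group that it gives no increase without PEI.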